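Alu insertion searches are meant to find new copies of a short repeat in human genomes. However, reads from the related 7SL RNA genes also match it. Real insertions that disrupt genes are so scarce that these few impostors can distort the list.

Daily imaging of young mouse cortex is meant to count presynaptic sites gained and lost. Yet a labelled spot that merely moves scores as both, inflating turnover. Each method mistakes something ordinary for something new.

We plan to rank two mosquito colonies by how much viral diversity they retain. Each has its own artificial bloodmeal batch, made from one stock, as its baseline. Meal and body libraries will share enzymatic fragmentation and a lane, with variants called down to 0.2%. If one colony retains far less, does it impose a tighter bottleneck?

Here too every mismatch counts as a discovery, so infrequent errors can swell the total.

| Ordinary material | Misread as |
|---|---|
| 7SL read | New insertion |
| Moving spot | Loss and gain |
| Damaged base | Input variant |

An inflated baseline would make its colony look more restrictive. Bloodmeal RNA can carry a batch-specific excess of rare G>U calls, probably from oxidation in blood, even without acoustic shearing. Evidence is limited, so check before concluding anything. Compare all twelve substitution types across both meals and the co-sequenced bodies, keeping G>U separate from C>A. If one meal shows the excess, use the unaffected meal or the stock as the baseline and rank again.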